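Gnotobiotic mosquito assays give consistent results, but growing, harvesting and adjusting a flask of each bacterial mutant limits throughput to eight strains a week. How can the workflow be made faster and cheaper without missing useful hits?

Replace the flasks with 96-deep-well plates and stop adjusting each strain individually. If the bacteria multiply in the rearing water, modest differences in starting dose probably matter little, but the overall level can cost you hits. Around 10⁸ CFU/ml can hide a metabolic defect, probably because the added cells supply ready-made nutrients. How widely this holds beyond E. coli fatty acid breakdown in Aedes aegypti is uncertain, so pilot the parent and a few mutants, including a known defective one if available, at about 10³ and 10⁸ CFU/ml. Screen at the low dose, raising it if needed until the parent reliably supports development. If fivefold higher and lower doses give similar results, a fixed dilution will do.

Pin from glycerol stock plates into 0.5 to 1 ml of medium per well, cover with a breathable seal and shake overnight to stationary phase. Spin the whole plate at about 3,000 g for ten minutes, resuspend in sterile water or your usual buffer, then dilute and inoculate with a multichannel pipette, spot plating to check the dose. Read the optical density of a diluted copy to flag poor growers, and adjust only those. You can drop the wash too if diluted culture performs the same in your pilot, provided antibiotic carryover is negligible.

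Screen with about 8 to 12 individually housed larvae per mutant, split across plates, with parent and sterile controls on every plate. Around 40 to 50 strains a week is a reasonable first target, after which scoring will probably be the limit. Photograph plates on a fixed day for larval size and record pupation daily, since final survival alone misses delays. Blank wells in the culture plate will reveal cross-contamination.

To avoid losing hits, set a generous cutoff and retest the most extreme 10 to 20% from fresh cultures at both doses. Subsampling your existing data will show how small an effect these group sizes can detect. Run your previously tested strains through the new format, including those that looked normal, then reserve the flask method, bacterial counts and complementation for confirmed candidates. Counts in water and larvae help separate a metabolic contribution from poor growth or colonisation.

Avoid pooling mutants for growth phenotypes, because normal neighbours can supply whatever one lacks. Pooled transposon sequencing is the better option only if you want genes needed for colonisation.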